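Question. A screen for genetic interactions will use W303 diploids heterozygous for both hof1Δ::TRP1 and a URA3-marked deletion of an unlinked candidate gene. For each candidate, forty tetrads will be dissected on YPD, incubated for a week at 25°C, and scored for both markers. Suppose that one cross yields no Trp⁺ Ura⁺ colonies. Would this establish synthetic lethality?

Model answer. It would not. The test reads meaning into a missing class, which works only if each single mutant can live under the conditions used. A low temperature does not guarantee this, because the range in which a sick strain survives can shift with the medium. If one mutation is already fatal, every combination containing it will be missing too.

That is the position of hof1Δ here. In W303, its spores fail on rich plates at 25°C with no second mutation, so the Trp⁺ Ura⁻ class should vanish along with the doubles. Anyone counting only doubles could report a lethal interaction for a wholly irrelevant gene.

The screen belongs on fully supplemented synthetic glucose plates, where, for unknown reasons, most hof1Δ spores grow at 25°C. Dissect onto these without selection, wait up to about a week for the small colonies, and keep all subsequent scoring and patching on synthetic medium at the same temperature. Count all four genotypes, each expected in about a quarter of spores. Absent doubles support synthetic lethality under those conditions only when both single mutants are well recovered on the same synthetic plates.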